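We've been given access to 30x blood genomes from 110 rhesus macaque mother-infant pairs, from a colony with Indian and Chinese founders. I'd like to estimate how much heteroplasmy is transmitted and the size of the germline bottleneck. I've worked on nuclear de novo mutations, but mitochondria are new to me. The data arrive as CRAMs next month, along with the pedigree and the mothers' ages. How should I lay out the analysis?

I would call heteroplasmies in each animal, recount the alleles in both members of each pair, and estimate the bottleneck from the frequency shifts.

- Request the exact CRAM reference now and check that it includes chrM. Expect mitochondrial depth in the hundreds to thousands.
- Verify pairs and screen for contamination using nuclear SNPs.
- Realign to each maternal line's consensus before counting heteroplasmies or excluding animals for having too many. Indian and Chinese haplotypes differ substantially, and a distant reference can create false calls despite high depth and strict filters. Mother and infant would share these, making the bottleneck look wider. Include the nuclear genome to absorb nuclear mitochondrial copies (NUMTs), and use a shifted reference for the circular junction. The bias may be smaller with nuclear sequence included, so compare counts by maternal lineage before and after realigning.
- Call with Mutect2 in mitochondrial mode, starting at 3%. Exclude homopolymer indels and scrutinise variants recurring across families, because NUMTs mimic transmission. A heterozygous NUMT contributes about 15 reads, or 1.5% at 1,000x.
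- Plot infant against maternal frequency, keeping variants lost in the infant. The effective bottleneck is roughly the sum of p(1-p) divided by the sum of squared shifts, where p is maternal frequency.
- For the final estimate, fit a beta-binomial or Kimura model allowing for read sampling and maternal ascertainment. Bootstrap by mother and repeat at 2% and 5%.

Perhaps only a few dozen pairs will be informative, so treat maternal age as a secondary analysis. Blood also accumulates somatic drift, making the bottleneck look tighter. A second tissue from a subset would help separate the two.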